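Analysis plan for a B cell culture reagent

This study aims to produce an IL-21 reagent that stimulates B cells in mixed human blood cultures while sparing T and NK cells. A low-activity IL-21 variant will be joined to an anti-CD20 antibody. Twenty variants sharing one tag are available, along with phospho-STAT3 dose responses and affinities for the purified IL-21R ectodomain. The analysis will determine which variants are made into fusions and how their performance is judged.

The primary selection variable will be binding to cells that express both IL-21R and the common gamma chain. Potency and ectodomain affinity cannot establish that this binding is lost. A variant that retains it is expected to gain little from CD20 anchoring and may be taken up by bystander cells.

Unfused variants and wild type will be titrated from 10 pM to 1 µM, with the range adjusted to saturate wild type. Tag fluorescence on receptor-negative cells will be subtracted, and the ranking will be confirmed on primary lymphocytes. Variants will advance if cell binding is strongly reduced and high doses still induce phospho-STAT3. Those with normal binding will rank last, however low their potency.

The endpoint for each fusion will be EC50(irrelevant-antibody fusion) / EC50(anti-CD20 fusion). A gain will be accepted only if it is missing on CD20-negative cells, diminishes with free blocking antibody and is confined to CD20-positive cells in mixed culture.

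This criterion derives from limited experience with IL-12 and may not transfer to IL-21. One weakly signaling variant with preserved cell binding, if available, will also be fused to check it.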